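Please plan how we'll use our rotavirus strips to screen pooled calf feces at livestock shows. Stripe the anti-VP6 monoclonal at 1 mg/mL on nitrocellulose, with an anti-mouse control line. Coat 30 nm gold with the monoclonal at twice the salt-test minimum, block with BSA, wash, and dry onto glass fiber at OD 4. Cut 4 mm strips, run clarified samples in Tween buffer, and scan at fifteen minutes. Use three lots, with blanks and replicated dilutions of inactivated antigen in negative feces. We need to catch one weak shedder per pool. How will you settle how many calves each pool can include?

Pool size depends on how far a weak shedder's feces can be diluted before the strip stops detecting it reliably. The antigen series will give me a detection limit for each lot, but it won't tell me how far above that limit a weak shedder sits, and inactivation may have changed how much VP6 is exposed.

That limit also belongs to one untested recipe, so I should consider what its reagents do when antigen is scarcest. The same monoclonal sits on the gold and the line, and the gold binds first. With little VP6 present, it could occupy the sites needed for capture. Repeated epitopes sound protective, and it takes actual trials with such strips to learn that they may not be: some work best near or below the minimum loading, at a fraction of our OD. That evidence is thin, and other labs find that more conjugate helps.

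I'll first prepare conjugates at 0.5, 1, 1.5, 2 and 3 times the minimum, and run each from OD 0.5 to 8 at equal volume against replicated weak fecal positives and blanks. After choosing the strongest stable condition with no false lines, I'll measure its detection limit across three lots. Pool size will be the largest at which natural weak shedders, mixed with varied negative calves, are caught at least 95% of the time.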